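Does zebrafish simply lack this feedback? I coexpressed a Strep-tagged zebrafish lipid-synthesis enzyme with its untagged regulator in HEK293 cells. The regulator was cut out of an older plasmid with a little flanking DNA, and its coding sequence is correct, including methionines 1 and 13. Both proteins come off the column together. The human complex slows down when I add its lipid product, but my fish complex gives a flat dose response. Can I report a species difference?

Reporting that now could credit evolution with a cloning artifact. Leftover bases ahead of a correct coding region may shift initiation downstream. A regulator starting at methionine 13 could be your main product and still bind the tagged enzyme, while lacking the segment needed for feedback.

First, reclone without the flanking DNA. Use a forward primer containing only a clamp, the cloning site, a Kozak element and the start of the coding region. Keep the native second residue and add no N-terminal tag. Also make a control that deliberately starts at methionine 13, and sequence both from the promoter through the downstream junction.

Run the old, new and control complexes together on a gel that resolves 12 × 0.11, or about 1.3 kDa. Intact regulator should give one band above the control. A doublet or matching band suggests truncation, which mass spectrometry can settle.

Then compare specific activity and lipid response for the enzyme alone, the new complex and the control. Evidence for this mechanism is limited and many leaders are harmless, so a flat curve from verified intact protein would support your interpretation.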